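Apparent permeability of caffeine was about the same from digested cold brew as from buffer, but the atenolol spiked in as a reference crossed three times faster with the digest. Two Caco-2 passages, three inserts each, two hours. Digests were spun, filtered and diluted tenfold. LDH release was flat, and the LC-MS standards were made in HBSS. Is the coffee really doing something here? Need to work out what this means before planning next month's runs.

Possibly, but my first bet is that bile salts and enzymes in the digest are loosening the junctions. That would speed up atenolol without releasing LDH, while caffeine already crosses rapidly through cells. Even a 10 kDa filtrate can do this at 1:10.

The other candidate is LC-MS matrix effects, since your standards were in HBSS. Ion suppression in donor samples would inflate apparent permeability. Check this first by spiking atenolol into donor and receiver matrices, ideally with deuterated atenolol as internal standard.

Next, compare buffer, a water-only digest, digested coffee and undigested coffee at matched dilution, pH and osmolality, with TEER and lucifer yellow, over three passages. If the blank digest matches the coffee digest, blame the digestion fluids and try a 3 kDa filter if yours was coarser, 1:20 or less bile. The finer filter doesn't help in every lab, so recheck TEER and caffeine recovery. If coffee exceeds the blank and lucifer yellow agrees, the effect is probably real.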